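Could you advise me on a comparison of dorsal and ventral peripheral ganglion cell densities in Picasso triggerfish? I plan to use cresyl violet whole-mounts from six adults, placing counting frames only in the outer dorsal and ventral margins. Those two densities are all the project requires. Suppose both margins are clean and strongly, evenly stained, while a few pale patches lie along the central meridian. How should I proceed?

Go ahead with ordinary counts. Pale patches matter when you want streak topography or peak acuity: vitreous can cling along the meridian in this species, and mounts with remnants can stain too weakly for reliable counting. Your frames all lie in well-stained margins, so the central patches contribute nothing to either density.

Sample both margins systematically, use the same cell identification rules, and treat displaced amacrine cells alike. Divide counts by sampled area and compare dorsal with ventral values within each fish. Keep these mounts and report the two peripheral densities.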